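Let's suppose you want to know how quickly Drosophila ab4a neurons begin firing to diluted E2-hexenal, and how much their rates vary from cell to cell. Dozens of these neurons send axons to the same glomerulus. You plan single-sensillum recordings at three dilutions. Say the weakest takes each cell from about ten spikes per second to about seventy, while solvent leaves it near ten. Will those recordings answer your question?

Think about when an electrode can mislead you in this system. Near threshold, you can average over several neurons, see nothing, and wrongly call the population silent. Calcium imaging of the converging terminals can detect a response there, probably because it pools many axons, although the evidence is narrow. So when an argument rests on silence, you treat the null as an upper bound and add imaging or a postsynaptic recording.

Now look at our numbers. The weakest stimulus takes a cell from ten to seventy. Firing is far above baseline, and no part of our question depends on a missing response. We can proceed in the ordinary way.

First, immobilize the fly, steady the antenna, and place a reference electrode in the eye. Insert the recording electrode into an ab4 sensillum, confirm its identity with diagnostic odors, and separate the large A spikes from the smaller B spikes.

Second, deliver your dilutions from weakest to strongest, with solvent trials among them. Keep the pulse length and airflow constant, and let firing recover between pulses. Measure when the odor reaches the fly, so that you don't count travel through the tubing as neural delay.

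Third, count spikes in a window you chose beforehand, divide by its length, and subtract the baseline rate. Subtract the solvent response calculated the same way. For latency, apply one onset criterion to every trace.

Finally, repeat across flies, and show each cell's values along with the means and confidence intervals.

Would head surgery and a two-photon microscope improve this answer? They would give you a slower signal that blends the axons together and does not always follow firing. You asked about rate, timing and differences between cells, which are exactly what single-neuron recordings measure. Use the electrodes as planned.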